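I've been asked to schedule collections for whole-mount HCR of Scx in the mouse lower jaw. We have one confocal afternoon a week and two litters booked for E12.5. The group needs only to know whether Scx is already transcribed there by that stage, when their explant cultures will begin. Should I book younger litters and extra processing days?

I'd be relying on a probe to find its target inside an uncut block of tissue. Poor entry can hide low levels, making things seem to start later than they do. That is probably why jaw whole mounts miss the weak E11.5 Scx seen on fresh-frozen sections, and it would spoil any claim about onset or gene order.

It may well happen in my specimens too. But can it change my answer? It hides real signal and doesn't create any. Whole mounts normally show jaw Scx at E12.5, and "on by E12.5" stays true however much earlier it began.

So the booking stands. I'll stage both litters morphologically, stain several embryos from each as whole mounts, and include the usual no-probe controls. Signal above those controls will be reported as "present by E12.5".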